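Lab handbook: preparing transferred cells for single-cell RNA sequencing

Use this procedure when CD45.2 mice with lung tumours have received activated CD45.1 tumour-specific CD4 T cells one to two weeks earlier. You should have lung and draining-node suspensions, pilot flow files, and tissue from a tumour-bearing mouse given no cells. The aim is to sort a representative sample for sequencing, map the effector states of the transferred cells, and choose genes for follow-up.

Many descendants of activated CD4 T cells can be CD4-negative after a week in tumour-bearing tissue. They tend towards more granzyme and killing, with less cytokine co-production. Sorting on CD4 would underrepresent this state, and no later analysis could restore it.

1. Prepare suspensions without CD4 selection, so that both subsets reach the sorter.
2. Draw the sort gate around live CD45.1+ singlets. Use the no-transfer tissue to position it, because tumour digests have their own background.
3. Record CD4 within that gate on unstimulated cells from each tissue. Lung may contain a larger negative share than node.
4. Check an aliquot for TCRβ and for CD8, B-cell, NK, myeloid and erythroid markers, since contaminants could resemble a new effector state.
5. Collect donors in their natural proportions, so that cluster sizes remain meaningful. If you sequence the subsets separately, weight them by their measured shares.
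6. Choose candidate genes from the complete donor dataset, then validate them functionally. This pattern rests on limited mouse evidence, and a cytotoxic cluster proves neither conversion nor a role in tumour control.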